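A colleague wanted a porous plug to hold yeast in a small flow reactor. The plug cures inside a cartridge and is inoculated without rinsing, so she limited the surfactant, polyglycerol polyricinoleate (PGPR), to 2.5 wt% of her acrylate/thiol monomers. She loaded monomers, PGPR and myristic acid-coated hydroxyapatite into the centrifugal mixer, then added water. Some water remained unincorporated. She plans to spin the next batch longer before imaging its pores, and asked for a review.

Longer spinning is unlikely to help. Surfactant that meets the particles at the start can prevent a stable emulsion, probably by altering their wettability, and centrifugal mixing may not emulsify this mixture at all. Moving PGPR to the very end could give her a stable but sealed plug. She should introduce it ahead of the final water portion and switch to shaking.

1. Use monomers of about 6–7 cP and sieved particles near 50 nm.
2. Calculate coating coverage as the fractional thermogravimetric loss at 200–600 °C divided by the product of the acid's molar mass and the particles' specific surface area. Aim for 17–38 µmol/m².
3. Disperse initiator and 8.5 wt% particles in the monomers without PGPR. The centrifugal mixer suits this step, at 2,500 rpm for 2.5 minutes.
4. Separately dilute the PGPR with an equal mass of thiol, counting that thiol in the formulation.
5. Measure 1% w/v aqueous calcium chloride to make about 68% of the total volume, and split it into three portions.
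6. Incorporate the first two in turn, shaking by hand in 25-second bursts.
7. **Add the diluted PGPR now, while one portion remains.** Most particles should already be anchored, and the remaining water probably supplies new interface for the surfactant.
8. Add the last portion, shake until uniform, and cure.
9. Look for windows between pores by electron microscopy of a fractured plug, confirm surface mineral with alizarin red, and test the yeast on unrinsed material.

She should then adjust one stabilizer at a time. Extra PGPR opens pores but shrinks them and may reduce viability, while extra particles tend to close them.

Support for this timing is qualitative, and other laboratories have had mixed outcomes. She should make plugs with early, intermediate and final addition at equal dose, and confirm that medium actually flows through.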